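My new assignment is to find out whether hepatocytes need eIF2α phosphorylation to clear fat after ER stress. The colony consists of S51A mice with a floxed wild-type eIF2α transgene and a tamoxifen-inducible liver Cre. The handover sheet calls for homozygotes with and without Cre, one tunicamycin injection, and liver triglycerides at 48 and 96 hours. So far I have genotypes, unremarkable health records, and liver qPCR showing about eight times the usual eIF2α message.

Nothing in these records tells me how the Cre-negative homozygotes handle stress. All their phosphorylatable eIF2α comes from the transgene and must compete with S51A protein. That can suffice for a healthy life and still fail lethally after tunicamycin. I will regard them as possible partial loss-of-function mutants, since an impaired baseline would make the pathway look less important than it is.

1. I will arrange matings that yield homozygous and heterozygous carriers, each with and without Cre, and give all of them tamoxifen. Cre-negative heterozygous littermates become the controls. Having that endogenous wild-type allele in the reference group is the change that matters most.

2. I will quantify total liver eIF2α protein against mice lacking the transgene and call the ratio R. The wild-type fraction in homozygotes is about (R − 1)/R. Plugging in the mRNA value would promise seven eighths, but protein may barely rise, and a ratio of 1.3 would mean under a quarter. Because this assumes steady mutant protein, I will also check eIF2α phosphorylation and CHOP induction after dosing.

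3. I will run a small pilot of all four genotypes across the full 96 hours, with frequent observation and humane endpoints agreed beforehand. I need serum ALT and AST, TUNEL, and cleaved caspase-3. Stopping after a reassuring first day could miss injury that is only delayed.

4. I will place collection before the most vulnerable group worsens, provisionally within 24 hours. The requested times could leave me with few homozygotes or none. Since fat clearance needs late samples, I should expect to pilot a lower dose.

5. I will report rescued homozygotes separately and use them as controls only if they equal heterozygotes in signaling, injury, and survival at the chosen dose.

The evidence here is limited, and a shortage of wild-type protein is the likely cause but remains unproven. Our line might rescue completely, which the pilot would show.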